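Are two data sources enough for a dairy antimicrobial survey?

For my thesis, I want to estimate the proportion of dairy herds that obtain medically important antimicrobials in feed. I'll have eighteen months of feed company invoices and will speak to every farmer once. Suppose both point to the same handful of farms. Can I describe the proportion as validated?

A mill invoice is created when the mill sells something. When a farmer buys premix straight from a veterinarian, the sale is recorded at the practice instead. One-off interviews can miss those same farms, and the reason is unknown. Your sources can therefore agree completely while both fall short.

This is known from Québec dairy herds, where all medicated feed requires a prescription. Other supply rules may give a different result, so check locally:

1. Obtain premix sales and prescriptions from all the practices attending each farm, including handwritten prescriptions and older ones still in force.
2. Find the mill delivery or veterinary sale behind each prescription. If there is neither, list it separately as unfilled.
3. Check deliveries against prescriptions, retaining those without a match.
4. Compare the lists farm by farm, excluding ionophores, which mask the difference.

Your numerator is every herd with a purchase or reported use anywhere in those sources. If you have only invoices and interviews, drop "validated" and present the proportion as a minimum.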